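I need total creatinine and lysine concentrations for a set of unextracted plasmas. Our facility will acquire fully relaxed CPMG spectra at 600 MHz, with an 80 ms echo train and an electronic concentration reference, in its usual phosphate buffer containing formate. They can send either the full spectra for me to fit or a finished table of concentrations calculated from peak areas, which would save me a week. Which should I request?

Consider what happens before those areas are recorded. The sequence removes signal from large molecules, and your small ones share a tube with them. Anything that hops rapidly on and off a large partner relaxes faster, so it loses area during the echo train, and its surviving peak widens in step.

Your partner is plasma protein. The table would understate both totals, lysine by as much as half, and would omit the widths that reveal the shortfall.

Ask for the spectra. Fit one resolved line per metabolite, plus formate, for its full width at half maximum in Hz. Do the same in well-shimmed protein-free standards with matching buffer, temperature and apodization. Formate doesn't bind, so its width in the sample minus its width in the standard measures the difference in shimming. Subtract that difference and the metabolite's standard width from the metabolite's plasma width.

Then multiply each visible concentration by about 1 + 0.567 × the remainder, an empirical relation for your field and echo time. Do this sample by sample, and report the values as linewidth-corrected estimates.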